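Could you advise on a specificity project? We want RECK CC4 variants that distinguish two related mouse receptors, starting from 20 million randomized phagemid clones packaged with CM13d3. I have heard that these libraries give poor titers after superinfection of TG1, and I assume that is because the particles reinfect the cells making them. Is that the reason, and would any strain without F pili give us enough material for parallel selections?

Superinfection does leave CC4 libraries several logs below wild type in titer. Reinfection is only one candidate cause. Poorly folded fusions might instead burden the cells, with relief coming from the strain or resident helper, so lacking pili may not suffice.

Use the combination that works, and electroporate your plasmid pool into DH5alpha already carrying CM13d3. Collect 60 million transformants to keep about 95% of equally abundant clones. Expect roughly 10^10 to 10^11 colony-forming units per mL. Titer on TG1, then give each receptor 1.5 mL of the same stock.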